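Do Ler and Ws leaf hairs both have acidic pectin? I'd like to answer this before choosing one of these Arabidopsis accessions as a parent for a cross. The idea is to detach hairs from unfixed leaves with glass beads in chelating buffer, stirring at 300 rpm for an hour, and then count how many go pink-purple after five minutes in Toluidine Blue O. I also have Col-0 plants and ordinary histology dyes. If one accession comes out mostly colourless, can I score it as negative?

Not until you have compared five minutes with sixty. In Col-0, five minutes in this dye colours most vortexed hairs but leaves most gently stirred ones clear or faint, although they contain pectin. Both kinds are pink-purple after an hour. Whether Ler and Ws share that delay is an open question. If either does, you could pick a parent for a pectin difference that isn't there.

1. Make one preparation of each accession, using the same buffer, beads and stirring, and divide each in two.
2. From each half, mix 20 µL of suspension with 20 µL of dye. A usual starting solution is 0.02% (w/v) in water before mixing.
3. Incubate in the dark at room temperature, one half for 5 minutes and the other for 60.
4. Score about 50 hairs per half under brightfield. Divide the number that are pink-purple by the total, making sure that the total includes the easily overlooked pale ones.

If the two fractions are high and similar in both accessions, keep your five-minute stain. If either accession needs the hour to reach a high fraction, give the hour to every sample.

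If an accession is mostly pale at both times, try 120 minutes and stain a separate portion with Ruthenium Red, another pectin dye. Alongside it, stain Col-0 hairs released by three 30-second bursts of vortexing, to confirm that both dyes work. Pink-purple or red in the hair itself indicates pectin, whereas colour in a clump stuck to it doesn't count. Should the control stain while your accession stays pale with both dyes, measure pectin chemically before calling it missing.

Run the split first, and let it set one staining time for the whole comparison.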